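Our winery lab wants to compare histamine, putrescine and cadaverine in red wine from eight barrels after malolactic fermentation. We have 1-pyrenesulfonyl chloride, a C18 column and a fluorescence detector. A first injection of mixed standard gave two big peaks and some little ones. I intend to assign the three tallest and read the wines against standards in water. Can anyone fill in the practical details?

Don't assign peaks by height, because several of the little ones may be histamine. Even when fully labelled with this reagent, it can give three widely separated peaks with the same doubly labelled mass, probably isomers. Putrescine and cadaverine give one each, so expect five altogether. Picking one histamine peak wastes an already weak signal and introduces bias whenever its share changes. The pattern has had little independent checking, so confirm it on your column.

1. Bring the wine to about pH 9.6, staying below 10, where signal drops. Heat with a few hundredfold excess of reagent at 60 °C for 15 minutes, then quench with proline.

2. Run an acetonitrile/water gradient, exciting at 350 nm and detecting near 486 nm. This picks up excimer emission from products with several pyrenes, histamine's included.

3. Most importantly, inject each amine separately at several concentrations and compare the whole run with a reagent blank. Accept peaks that grow with concentration and show excimer emission. Look for two histamine peaks well before putrescine and another just after cadaverine. If you can borrow a mass spectrometer, protonated, doubly labelled histamine is near m/z 640, and a missing label lowers that by 264.

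4. Tune the gradient until cadaverine and its histamine neighbour reach a resolution of 1.5 or better. Otherwise you may count histamine as cadaverine.

5. Add all confirmed histamine areas together for every standard and every wine.

6. Compare calibration slopes in spiked wine and pure standards, since a sample matrix can make results read severalfold low. If they differ, add graded amounts of amine to portions of wine before any extraction. Plot area against added concentration and divide the intercept by the slope. Don't count on a 1,7-diaminoheptane internal standard to fix the difference.

7. Measure recovery using separate spikes, because histamine can still read low after calibration in matrix.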